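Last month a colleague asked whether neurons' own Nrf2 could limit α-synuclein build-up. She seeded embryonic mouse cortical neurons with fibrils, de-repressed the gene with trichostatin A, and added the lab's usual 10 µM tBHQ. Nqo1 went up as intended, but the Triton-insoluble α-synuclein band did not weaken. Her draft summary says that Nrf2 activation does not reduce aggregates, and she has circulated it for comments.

The conclusion is premature. At this dose tBHQ itself stresses neurons, which may offset Nrf2's benefit, although that mechanism is unconfirmed. She should titrate tBHQ and CDDO-TFEA for 8 hours, reading Nrf2 activation as Srxn1 in astrocytes and stress as Jun in astrocyte-free neurons. Among doses giving equally strong Srxn1 induction, she should take one that leaves Jun flat and neurons alive at 24–48 hours. That will probably be 250 nM CDDO-TFEA, which does lower α-synuclein after de-repression. She should repeat the experiment with it before judging the pathway.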